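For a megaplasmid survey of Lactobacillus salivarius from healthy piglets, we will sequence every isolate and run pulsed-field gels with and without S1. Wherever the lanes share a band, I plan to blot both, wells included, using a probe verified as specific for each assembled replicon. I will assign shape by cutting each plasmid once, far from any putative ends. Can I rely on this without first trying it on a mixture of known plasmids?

Yes, because both tests read directly what band position cannot. A shared band need not be linear, and it can conceal a circle of similar size that S1 frees from the well. Your probes follow each replicon separately, so a signal passing from the well to another plasmid's band reveals both. Your single cut turns a circle into one full-length fragment and a linear plasmid into two shorter ones. Start the survey, and give exact counts for isolates whose blots and assemblies show the same replicons.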